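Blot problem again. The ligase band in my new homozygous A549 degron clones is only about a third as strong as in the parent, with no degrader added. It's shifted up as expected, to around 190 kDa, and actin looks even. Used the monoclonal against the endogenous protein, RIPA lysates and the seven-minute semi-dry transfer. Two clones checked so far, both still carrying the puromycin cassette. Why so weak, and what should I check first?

My best bet is a real drop in expression caused by the knock-in, with the retained cassette the first suspect. Check the blot first, though, because that's quick and even actin says little about transfer at 190 kDa.

Rerun both clones beside 100%, 50% and 25% parental lysate on a 6% or Tris-acetate gel. Transfer wet overnight at 30 V in the cold, with 10% methanol and up to 0.05% SDS. Include cells lysed directly in SDS buffer to catch extraction losses. If the gap closes, it was technical. Otherwise, run RT-qPCR on exons away from the insertion.

- Low mRNA points to the cassette or a damaged allele. Excise the cassette if it's floxed, or retag without it. Check junctions and copy number too, since A549 is aneuploid and a deleted allele can pass as homozygous.
- Normal mRNA suggests an unstable fusion. Recovery after 4 to 6 hours of 10 µM MG132, relative to the treated parent, supports this. Move the tag to the other end, or switch to AID2 if you're using leaky classic AID.
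- An epitope beside the tag could be bound poorly, so try an antibody against another region.

If the reduction persists, compare a known substrate in untreated clones and the parent. The clones may still be usable if it's unchanged and responds to degrader.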